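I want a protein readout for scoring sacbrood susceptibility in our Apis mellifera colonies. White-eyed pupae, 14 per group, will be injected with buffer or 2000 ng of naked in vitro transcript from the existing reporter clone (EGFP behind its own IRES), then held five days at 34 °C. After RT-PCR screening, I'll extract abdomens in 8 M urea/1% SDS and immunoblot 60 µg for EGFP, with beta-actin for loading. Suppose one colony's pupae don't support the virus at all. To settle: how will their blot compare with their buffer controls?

The transcript is a positive-strand genome, so the few copies that reach a cell's cytoplasm are translated and can start replication. A clear EGFP band depends on what follows, as the genome is amplified and the virus spreads through many cells.

Since EGFP has its own IRES, could the injected RNA produce a band without replicating? That would require substantial delivery of intact molecules. Although 2000 ng is a lot of RNA, it enters nuclease-rich haemolymph with no carrier, and most should be degraded within minutes to hours. The small fraction entering cells would give only a brief pulse of translation. EGFP is fairly stable, but that trace, five days later and diluted in whole-abdomen protein, should be well below the detection limit of an ordinary immunoblot.

The blot from a colony that doesn't support the virus should therefore look like its buffer controls. There will be no specific EGFP band at about 27 kDa, beta-actin will be comparable at about 42 kDa, and any background bands will appear in both groups.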